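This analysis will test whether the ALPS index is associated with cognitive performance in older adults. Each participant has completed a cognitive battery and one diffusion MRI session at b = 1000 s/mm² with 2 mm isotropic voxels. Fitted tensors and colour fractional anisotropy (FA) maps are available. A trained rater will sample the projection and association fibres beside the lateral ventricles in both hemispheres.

Left–right crossing fibres inflate the index even where voxels appear pure blue or green with normal FA. The blinded rater will therefore work on colour maps blacked out where the middle-to-smallest eigenvalue ratio, λ2/λ3, exceeds 1.8, keeping every 2 × 2 voxel region clear of masked voxels and lesions. This empirical threshold will be checked against known crossings in pilot scans, then fixed. Independent unmasked placements will also be reported, since an association weakened by masking may partly reflect fibre architecture. Neither index is a validated glymphatic measure.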